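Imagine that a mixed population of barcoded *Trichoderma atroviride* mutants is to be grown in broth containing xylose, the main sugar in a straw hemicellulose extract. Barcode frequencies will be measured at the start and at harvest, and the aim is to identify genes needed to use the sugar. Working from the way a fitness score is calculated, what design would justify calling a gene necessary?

A quick list of depleted barcodes could mistake noise for xylose biology. A score is essentially f = log2(final frequency/starting frequency), and its replicate correlation is around 0.1 for liquid mycelium, against around 0.6 for new conidia from agar.

Write f as a repeatable effect with variance S plus independent error with variance E. Then R = S/(S + E), so either less error or more spread raises R. Now take f(xylose) − f(glucose). Effects shared by both sugars cancel, and some of agar's advantage could cancel with them.

It follows that you should pilot this difference. Grow both sugars in triplicate in both formats, using one spore pool and identically prepared starting samples. Compare correlation, scatter and depletion of known xylose mutants.

Why do plates correlate better? Nobody knows yet. Sporulation might lower E by repackaging nuclei from fused hyphae into mixable units, or the longer plate protocol might simply enlarge S.

Decide on the xylose-minus-glucose scores, and screen spore to spore if plates still clearly win.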